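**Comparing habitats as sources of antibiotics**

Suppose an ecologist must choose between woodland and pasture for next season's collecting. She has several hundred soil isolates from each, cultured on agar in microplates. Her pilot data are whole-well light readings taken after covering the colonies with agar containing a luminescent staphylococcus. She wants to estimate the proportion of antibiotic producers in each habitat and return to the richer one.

Repeat the screen with the reporter suspended in broth before comparing proportions. In solid overlays, poorly diffusing antibiotics can leave a luminous fringe of survivors, enough to make an active well appear inactive. A habitat rich in such compounds could then look barren, and a larger sample would not remove the bias.

Give each week-old culture 100 µL of reporter at 5 × 10^5 CFU/mL in nutrient broth. Keep triplicate plates humid at 30°C and measure after one and two days. Score a well positive only if its light is no greater than T, where T = mean + 4 SD of reporter-free blanks. A looser rule could favor whichever habitat has more fast-growing competitors. Since experience with different reporters is limited, verify T with known nonproducers and a hydrophobic-antibiotic producer.

Confirm positives by inhibition zones or by testing extracts in broth, as a substantial share may not hold up. Then divide confirmed producers by isolates screened in each habitat and compare, with confidence intervals. These proportions describe strong producers active against this reporter, because weak ones escape detection.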